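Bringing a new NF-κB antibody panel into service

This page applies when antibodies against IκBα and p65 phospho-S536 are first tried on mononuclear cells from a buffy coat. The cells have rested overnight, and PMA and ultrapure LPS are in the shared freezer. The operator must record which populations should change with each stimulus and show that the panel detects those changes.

1. Record the PMA expectation as essentially all T cells and B cells, with no robust monocyte response. Predicting only partial T cell activation confuses this assay with cytokine induction. Protein kinase C can trigger IκBα degradation without ionomycin.
2. Prepare vehicle, 50 nM PMA and 100 ng/mL LPS tubes. LPS covers monocytes but will not validate lymphocytes.
3. Incubate for 30 minutes in a 37°C water bath. Both markers can report activation at that point.
4. Add ten volumes of fixative for 10 minutes at 37°C to stop signaling. Permeabilize in methanol-based buffer for 30 minutes on ice to admit the antibodies.
5. Block and stain, including CD3, CD20 and HLA-DR, which tolerate this processing. Approximate monocytes as cells bearing only HLA-DR among those three.
6. Look for IκBα loss and S536 gain against each lineage's vehicle sample. Note the shift sizes, since supporting data are limited.
7. If many T cells remain at baseline, check the PMA, bath and fixation. Accepting that result would build a likely fault into the panel's reference values.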